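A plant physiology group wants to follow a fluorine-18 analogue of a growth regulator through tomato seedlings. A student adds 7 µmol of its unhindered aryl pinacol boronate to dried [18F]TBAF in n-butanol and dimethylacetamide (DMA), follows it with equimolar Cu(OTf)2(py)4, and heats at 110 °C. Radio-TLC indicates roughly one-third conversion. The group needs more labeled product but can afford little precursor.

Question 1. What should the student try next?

Give the copper and fluoride five minutes of stirring at room temperature, and add the boronate last. To do this, take up the dried fluoride in 200 µL of n-butanol and add 7 µmol of copper complex in 100 µL of DMA. Once the five minutes are up, add the boronate in 300 µL of DMA and stir at 110 °C for 10–15 minutes.

Question 2. Why should this come before buying more precursor?

Adding copper last can sacrifice around half of the attainable conversion when boronate is scarce. A higher loading compensates in part, so the group would conclude that the reaction needs more material than it does. One unproven explanation is that copper must first bind fluoride to accept the aryl group readily from boron.

Question 3. How can the group tell whether it helps their compound?

They should measure conversion in replicate reactions with and without the pre-stir, holding everything else constant. This matters because support for the effect is limited, and five minutes is simply a working value.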